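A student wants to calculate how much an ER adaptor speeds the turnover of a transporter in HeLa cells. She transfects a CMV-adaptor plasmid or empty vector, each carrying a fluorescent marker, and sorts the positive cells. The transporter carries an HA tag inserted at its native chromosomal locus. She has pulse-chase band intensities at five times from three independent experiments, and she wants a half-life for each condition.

Each band measures the labelled transporter that has survived since the pulse. Call that amount L. When disposal capacity is ample and each molecule has a constant chance of removal per unit time, dL/dt = −kL, so L(t) = L(0) × exp(−kt).

This reasoning can mislead when the substrate is transiently overproduced from a strong promoter such as CMV. Excess substrate probably fills the endogenous ubiquitination and extraction machinery, so the measured rate reflects capacity and understates the adaptor's effect. Such an experiment calls for a weaker substrate promoter and a substrate titration.

Here the transporter comes from its own gene at its native locus. Only the adaptor is driven by CMV, so there is no plasmid-driven flood of substrate to correct. The ordinary analysis applies.

1. Subtract background from each band, using exposures within the detector's linear range and equal cell inputs.
2. Divide each value by the time-zero value from the same condition and experiment. This gives F(t) = L(t) / L(0) and cancels differences in initial labelling.
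3. Take logarithms. Since ln F(t) = −kt, a plot against time has slope −k. Check that it is reasonably straight before summarizing it with one rate.
4. Fit each experiment separately to obtain k with adaptor and k with empty vector.
5. Set F to one half, which gives half-life = ln 2 / k.
6. Divide k with adaptor by k with empty vector to obtain the fold acceleration, and report its spread across the three experiments. If the empty-vector signal hardly decays, give a lower bound for that half-life instead of a precise ratio.

Sorting has already kept untransfected cells from diluting the effect. The student can use her existing data and report how added adaptor changes turnover of the natively expressed transporter.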